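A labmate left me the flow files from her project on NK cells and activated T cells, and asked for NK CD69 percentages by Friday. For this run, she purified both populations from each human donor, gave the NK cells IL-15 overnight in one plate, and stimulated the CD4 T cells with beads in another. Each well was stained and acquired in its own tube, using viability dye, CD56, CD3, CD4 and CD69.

The usual first move is to gate CD56-positive cells lacking CD3 and CD4, and that is right here. I would distrust it if the populations had been cultured together, because NK cells can then gain CD3 and faint CD4 and fall outside the gate. That design calls for dyeing the NK cells before mixing. Hers stayed in different plates and tubes, with no opportunity for contact. I'll select live singlets, apply the standard NK gate, and send her the CD69-positive percentage for each donor.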